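Tenfold less inducer can turn a mostly unpigmented batch of the fluorescent protein smURFP into a mostly pigmented one. The bacteria must make both the protein and its pigment, and under strong induction the pigment probably cannot keep pace.

Similarly, shortening a reduction step can improve the attachment of small antibodies to liposomes. Brief treatment uncovers the one intended linking site. Longer treatment probably uncovers two more, so that much of the protein ends up tethered at several points.

Each disappointing preparation may be improved by easing off, although the underlying chemistry is different.

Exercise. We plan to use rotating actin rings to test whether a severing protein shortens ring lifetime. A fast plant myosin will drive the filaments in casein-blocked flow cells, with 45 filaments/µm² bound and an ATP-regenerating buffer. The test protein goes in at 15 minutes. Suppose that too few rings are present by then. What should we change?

Solution. Scarce product tempts us to push harder, but an input set high without a titration may already be on the falling side of its curve. Filament density stands where induction and reduction time stood, and streams take the place of the faulty protein. These follow the filling direction and seem to be steadied by crowding. Adding actin would leave even fewer rings to test.

Reduce the density to about 15 filaments/µm². Rings form best there, near where filaments first move as a group, whereas tripling it makes them late and sparse without saturating the surface. Postponing the test would recover only some. Try 2.4 µM actin, bind without ATP, wash, and confirm the density from a labelled trace. Add ATP, and after ten minutes select rings that rotate in place for the severing test.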